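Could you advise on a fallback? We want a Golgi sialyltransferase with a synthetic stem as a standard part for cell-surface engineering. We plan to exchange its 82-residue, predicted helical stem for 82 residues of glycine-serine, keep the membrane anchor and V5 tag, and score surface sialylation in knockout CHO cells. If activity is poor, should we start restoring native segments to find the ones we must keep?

That search would assume that your swap removed only sequence information. One piece of a biological system often serves several ends, so taking it out can cause failures unrelated to your reason for doing so. Yeast geneticists meet this when they delete the adhesin FLO11 to make colonies smooth. Many genes respond, possibly through feedback, but an equally smooth mutant made another way changes few.

Your construct also trades a compact helix for a floppy chain with over twice the maximum reach. Such replacements can be held in the endoplasmic reticulum, possibly misfolded. You could spend months hunting an essential motif that doesn't exist.

Vary length first, because copying the residue count hasn't controlled it. Too much linker can hurt, as can too little, and about half the native count can retain activity that the full count loses. The evidence comes from a single enzyme, so bracket that estimate with 4, 45 and 82 residues. Compare sialylation, activity per unit enzyme and Golgi localization with wild type. Decide whether you need native sequence from the best linker, and if that one still falls short, try neighbouring lengths before restoring any segments.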